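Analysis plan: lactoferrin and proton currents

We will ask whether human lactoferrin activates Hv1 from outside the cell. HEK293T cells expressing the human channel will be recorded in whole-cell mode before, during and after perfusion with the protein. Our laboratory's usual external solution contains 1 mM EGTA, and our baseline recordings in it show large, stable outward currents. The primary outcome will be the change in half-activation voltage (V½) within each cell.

The primary test will omit EGTA. In these cells, external EGTA or EDTA alone moves V½ roughly 40 mV negative, which can leave an activator nothing to add.

The bath will contain 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without added divalent ions. We will first compare plain bath, lactoferrin, 1 mM EGTA and both additions at matched pH. For each condition, we will calculate G = I/(V − Vrev), where Vrev is the reversal potential, and obtain V½ from a Boltzmann fit. Albumin will be the positive control, and an unrelated protein of similar mass the negative control.

A response that vanishes in EGTA will be classed as unresolved, because metal removal and saturated gating both predict it. How chelators shift gating is itself unsettled. We will favor direct action if the response survives in H140A, which binds zinc poorly, changes with S3–S4 loop mutations, and is accompanied by association measured by FRET. Even then, metal removal may contribute.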